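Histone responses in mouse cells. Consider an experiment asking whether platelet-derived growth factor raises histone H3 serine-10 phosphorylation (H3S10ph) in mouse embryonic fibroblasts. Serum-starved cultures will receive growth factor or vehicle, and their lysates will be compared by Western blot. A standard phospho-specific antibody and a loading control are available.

Probe the same replicate lysates with both the standard antibody and a peptide-validated antibody against H3K9me2S10ph, which carries lysine-9 dimethylation beside the phosphate. In starved human IMR90 fibroblasts, the detectable rise after 30 minutes of epidermal growth factor occurs on these dimethylated tails, which at least one conventional H3S10ph antibody cannot bind. Findings vary among laboratories, so use the paired blots to check your mouse cells. If only the dual mark rises, the standard antibody is missing the response, and you should follow it with the dual-mark antibody.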